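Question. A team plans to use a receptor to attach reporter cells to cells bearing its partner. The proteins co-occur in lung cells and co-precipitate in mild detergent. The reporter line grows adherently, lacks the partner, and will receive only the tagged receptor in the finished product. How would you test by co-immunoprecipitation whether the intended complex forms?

Model answer. Lysis might seem likely to break the association, but the pair is known to survive mild detergent.

The receptor will be working outside its native company, which can weaken interactions by removing contacts or support. Bcl-xL similarly loses its effect on a calcium channel without its membrane anchor, possibly through poor positioning. A receptor may need partner in its own membrane to capture a neighbour's copy, so receptor-only cells can miss a natural complex.

That may happen here, but the product will itself be a receptor-only cell, so such a failure would answer the team's question correctly. Mix receptor-transfected reporter cells with partner cells, co-culture for 48 hours, precipitate the receptor and blot for partner, with routine no-bait and combined-lysate controls.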